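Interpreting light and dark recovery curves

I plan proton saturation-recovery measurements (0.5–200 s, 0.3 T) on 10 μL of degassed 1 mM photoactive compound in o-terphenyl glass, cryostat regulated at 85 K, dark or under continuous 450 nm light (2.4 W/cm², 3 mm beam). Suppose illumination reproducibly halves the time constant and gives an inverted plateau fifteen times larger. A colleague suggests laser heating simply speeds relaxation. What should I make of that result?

Your colleague's suggestion has to explain two observations, the faster recovery and the inverted plateau, so I would take them separately.

Heating is plausible. Your beam carries about 170 mW, and absorbing even part of that in a small, poorly conducting glass could warm it while the cryostat sensor still reads 85 K. That could shorten T1, perhaps by the whole factor of two. But faster relaxation only brings the protons to thermal equilibrium sooner. That equilibrium is positive and scales as 1/T, so warming to 100 K, for example, would shrink the plateau by 15%. No amount of warming makes it negative or fifteen times larger.

Could an incomplete dark recovery exaggerate the ratio? Halving the time constant can at most double the signal at a given delay, and it cannot change the sign. If the dark T1 exceeds roughly 50 s, use the fitted asymptote and add a longer delay, but this only refines the magnitude. An instrumental inversion would need a phase shift near 180° together with a large gain increase, which modest thermal detuning will not supply. Just process both series with the same phase and scaling.

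I would read the result as light-induced proton hyperpolarization, with an enhancement of about −15 relative to dark equilibrium. Solid-state photo-CIDNP, relayed to the matrix by spin diffusion, is the natural explanation if your compound forms a suitable radical pair, although these curves alone do not establish the mechanism. The halved time constant could include heating, relaxation by photogenerated paramagnetic states and the polarization transfer itself, so don't treat it as a pure pumping rate. Your colleague may be partly right about the rate, but heating cannot account for the plateau.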